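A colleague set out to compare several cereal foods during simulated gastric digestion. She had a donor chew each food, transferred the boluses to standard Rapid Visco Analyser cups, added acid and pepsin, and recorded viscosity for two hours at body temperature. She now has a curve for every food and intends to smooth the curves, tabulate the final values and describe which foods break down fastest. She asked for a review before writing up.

The usual approach is to use the cup as supplied, but its smooth wall lets a cohesive bolus travel with the paddle instead of mixing. Breakdown is delayed, and the readings may misrepresent the digest. Neither the size nor the direction of that error is known, so she should repeat the runs.

The essential change is to give the lump a fixed obstacle. She should mount three vertical plastic baffles, each 1 × 1 × 50 mm, 120° apart inside the cup. With the standard paddle, the narrowest gap drops from 1.9 mm to around 1 mm. A trimmed paddle would probably defeat the purpose. The paddle must spin freely, and the mounting must withstand warm acid.

After discarding the donor's first three boluses, she should determine bolus dry matter for every food. A run of about 25 ml takes 3.1 g divided by the dry matter fraction. This is brought to 25% solids with water, then diluted 1:1 with gastric fluid carrying pepsin and sufficient acid for pH 3. She should stir at 120 rpm and 37 °C for 120 minutes, logging each second from the beginning, with three replicates in random order.

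These settings are not proven optima, so a pilot should come first. She should look for a riding lump or hard particles jamming, adjust baffles or speed, and then leave both unchanged.

She should also drop the smoothing. Short spikes probably show fragments over about 2 mm being caught, and their disappearance is a qualitative sign of disintegration. The baseline is read separately, with its final value giving a comparative apparent viscosity, since the cup no longer has its calibrated shape. A quiet trace alone cannot prove breakdown, so she should neutralise each digest with bicarbonate and wet-sieve it that day on meshes from about 3 mm to 0.25 mm.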